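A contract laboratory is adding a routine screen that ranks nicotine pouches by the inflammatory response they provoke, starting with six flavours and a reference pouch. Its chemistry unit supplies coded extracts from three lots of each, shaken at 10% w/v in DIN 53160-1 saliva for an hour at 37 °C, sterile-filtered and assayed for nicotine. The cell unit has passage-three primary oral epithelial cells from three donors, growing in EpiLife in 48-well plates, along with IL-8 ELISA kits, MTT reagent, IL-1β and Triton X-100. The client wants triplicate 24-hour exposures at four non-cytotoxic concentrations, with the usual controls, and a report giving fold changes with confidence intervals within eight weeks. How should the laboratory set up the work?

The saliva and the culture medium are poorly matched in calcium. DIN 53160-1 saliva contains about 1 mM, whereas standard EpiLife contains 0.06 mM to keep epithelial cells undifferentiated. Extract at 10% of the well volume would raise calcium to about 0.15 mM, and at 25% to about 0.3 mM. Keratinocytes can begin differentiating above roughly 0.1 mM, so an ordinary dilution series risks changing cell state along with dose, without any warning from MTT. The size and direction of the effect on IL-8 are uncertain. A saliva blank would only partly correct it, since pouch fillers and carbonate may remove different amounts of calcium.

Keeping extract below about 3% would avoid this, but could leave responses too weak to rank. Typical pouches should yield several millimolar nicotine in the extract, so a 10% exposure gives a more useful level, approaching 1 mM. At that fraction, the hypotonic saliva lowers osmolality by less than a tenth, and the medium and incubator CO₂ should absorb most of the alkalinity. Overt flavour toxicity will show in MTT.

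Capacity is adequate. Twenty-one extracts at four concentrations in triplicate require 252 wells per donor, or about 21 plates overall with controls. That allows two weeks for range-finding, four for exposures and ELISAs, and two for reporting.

Before the fraction is fixed, what does blank saliva do to IL-8 itself? Calcium is only one possible influence, so adjusting it would not prove the vehicle harmless. The direction and size cannot be calculated, but experimental results in oral monolayers indicate that salt-only saliva at 5 to 20% can raise IL-8, sometimes tenfold or more, while MTT stays normal. The evidence is thin and the cause unsettled, yet such a background could obscure differences between flavours.

The laboratory should spend the first fortnight testing blank saliva at 1, 2.5, 5, 10 and 20% against plain medium in each donor, measuring IL-8 with and without IL-1β. It should adopt the highest fraction that stays within a preset tolerance and preserves a clear IL-1β response, extracting in culture medium if none does. Four non-cytotoxic doses can then be run with that fraction held constant. The report should give fold changes over matched blanks, with confidence intervals reflecting donor and lot, alongside nicotine dose and the blank's own effect.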